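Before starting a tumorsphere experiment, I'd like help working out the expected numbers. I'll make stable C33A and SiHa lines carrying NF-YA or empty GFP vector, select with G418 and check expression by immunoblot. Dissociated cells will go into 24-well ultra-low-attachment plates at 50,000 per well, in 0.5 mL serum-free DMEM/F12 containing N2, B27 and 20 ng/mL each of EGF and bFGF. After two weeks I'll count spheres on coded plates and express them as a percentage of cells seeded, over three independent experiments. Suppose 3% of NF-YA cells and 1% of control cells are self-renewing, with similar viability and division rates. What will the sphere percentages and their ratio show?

If every self-renewing cell made one separate sphere, I would expect 1,500 spheres with NF-YA and 500 with the control, giving 3%, 1% and a threefold ratio. But the count responds to any sufficiently large ball of cells, however it arose, so I need to ask whether the founders stay apart.

The seeding density is 100 cells per microlitre, roughly ten to a hundred times that usually used for approximately clonal growth. Once settled on about 1.9 square centimetres, the cells will be only around 60 micrometres apart, or a few cell diameters. They cannot attach to the plate, and handling tends to sweep them towards the centre. Aggregation would have to be rare for the arithmetic to hold, and over two weeks I expect it to be extensive.

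What would I see with no self-renewing cells at all? These carcinoma lines could still assemble into compact, viable clusters that pass as spheres. Conversely, an aggregate of 100 cells would contain on average three founders in the NF-YA culture and one in the control, yet count once in either. Later fusion would erase more of the difference. Any effect of NF-YA on adhesion could also shift the count in either direction, and coding the plates would not reveal it.

I therefore expect percentages governed largely by clumping and fusion, probably below 3% for NF-YA, with a ratio compressed towards one. The exact values cannot be predicted from the stated frequencies. To recover them, I would sort single viable cells into 96-well ultra-low-attachment plates, confirm single occupancy, and count spheres above a preset size. About 1,000 cells per group should give roughly 30 versus 10 spheres if founders survive alone. I would then dissociate and replate those spheres to test self-renewal itself.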